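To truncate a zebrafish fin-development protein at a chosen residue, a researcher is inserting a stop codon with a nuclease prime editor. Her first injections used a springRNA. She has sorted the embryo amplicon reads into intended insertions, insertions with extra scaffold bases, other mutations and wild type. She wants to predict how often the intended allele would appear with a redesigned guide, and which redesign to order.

An intended allele requires two events: the codon must be written, and the break must close with nothing gained or lost beside it. Let w be the fraction of alleles written and j the fraction of those that close exactly. Then yield, or intended reads over total reads, is Y = wj.

Let S be the scaffold-containing fraction of reads. Predicting Y + S for an abasic spacer assumes that every allele spared from scaffold copying closes perfectly. Yet closure still depends on imprecise end joining. In embryos, S falls with no detectable rise in Y, so the working forecast remains Y. Why cultured human cells benefit is unknown. Precision, which is Y divided by the edited fraction, can still rise as that fraction shrinks.

A homology arm probably raises j directly by pairing the new strand with the opposite end, and it generally increases Y severalfold. She should therefore order a pegRNA with roughly 13 nt complementary to the PAM strand just downstream of the cut, placed between scaffold and insert template. Because few targets support these forecasts, she should measure Y in about ten separate embryos.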